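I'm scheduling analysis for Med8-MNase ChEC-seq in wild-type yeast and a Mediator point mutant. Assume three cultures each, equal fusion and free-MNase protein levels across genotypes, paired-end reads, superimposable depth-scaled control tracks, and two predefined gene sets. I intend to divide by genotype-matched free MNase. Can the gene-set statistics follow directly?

You are dividing by something that the mutation could in principle affect, and a responsive reference writes its own changes into the result. In ChEC-seq, a mutant that makes more free MNase can give a larger control signal, so unchanged binding appears weaker.

That error requires the control to differ between genotypes. Under your assumptions, both its abundance and its cleavage profile match, and the fusion's level is steady too. Both strains are therefore being measured against the same background.

Keep your schedule. Scale to counts per million, average replicates that agree, and divide upstream fusion signal by the matching free-MNase signal. Then go straight to comparing log2 enrichment between genotypes in your two gene sets.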